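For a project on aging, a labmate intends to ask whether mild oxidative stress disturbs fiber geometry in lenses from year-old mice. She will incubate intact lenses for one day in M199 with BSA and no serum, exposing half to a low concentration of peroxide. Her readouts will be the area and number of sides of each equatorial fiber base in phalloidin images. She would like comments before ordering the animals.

She should order a few extra animals to choose the medium. In four-week-old mice, a day of serum-free culture is enough for equatorial fibers to lose their hexagonal bases and gain protrusions. Similar changes in her older lenses could hide peroxide damage or be blamed on age.

In young lenses, 1 ng/mL FGF2 keeps the newest fibers nearly normal, although it also suppresses the protrusions that slightly older fibers ought to have. At 5–25 ng/mL the tips pack more tightly, which matters for her area measurement, so she should not copy the 100 ng/mL or so used for explants.

No dose is established for year-old mice. She should culture a few lenses for 24 hours at each of 0, 1 and 5 ng/mL, and stain them together with freshly fixed lenses of the same age. With the labels hidden, she should score the fibers anchored at the fulcrum and, separately, those just detached. The lowest dose that best reproduces the fresh pattern then goes into both the peroxide and control dishes.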